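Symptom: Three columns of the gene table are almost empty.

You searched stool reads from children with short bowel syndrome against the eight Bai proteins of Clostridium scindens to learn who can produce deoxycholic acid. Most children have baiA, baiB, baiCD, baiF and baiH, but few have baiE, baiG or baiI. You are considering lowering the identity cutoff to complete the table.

The telling detail is that every reference comes from one species. Most human gut baiE can belong to uncultured Oscillospiraceae, so your blanks are unreliable. The full columns offer no reassurance either, because those five genes can occur together where secondary bile acids are practically absent.

Lowering the cutoff risks collecting distant baiE-like genes unconnected to a complete operon. Instead, add Oscillospiraceae (CAG:103, UBA11811), Dorea sp. AM58-8, Eubacterium sp. c-25 and decoy homologs. Rerun at 80% identity across 30 residues, counting genes with at least two independent fragments.

Then read the table from baiE. A child is positive when baiG or baiI accompanies it, with the other five expected alongside. If all three columns stay blank, report a negative, noting that low depth can hide short genes. Any other pattern needs its alignments reviewed. Some producers lack a supporting gene, so follow baiE when a yes or no is required.

Support for this rule is thin, and fecal bile acids from several children will help you check it.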